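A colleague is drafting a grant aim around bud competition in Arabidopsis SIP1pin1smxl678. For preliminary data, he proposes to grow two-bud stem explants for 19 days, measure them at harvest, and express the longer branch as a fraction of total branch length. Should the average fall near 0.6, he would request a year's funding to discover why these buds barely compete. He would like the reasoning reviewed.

That value would not support the aim. SIP1pin1smxl678 explants frequently have one bud dominate and finish before the other grows, leaving a low fraction at harvest. He could spend a year explaining a weakness he had never demonstrated.

He should record both buds daily, then plot each explant's upper length against its lower length as a connected line. Travel along an axis followed by a turn toward the diagonal reveals successive growth. If that appears, he should include those plots with the fractions and drop weak competition as the aim's premise.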